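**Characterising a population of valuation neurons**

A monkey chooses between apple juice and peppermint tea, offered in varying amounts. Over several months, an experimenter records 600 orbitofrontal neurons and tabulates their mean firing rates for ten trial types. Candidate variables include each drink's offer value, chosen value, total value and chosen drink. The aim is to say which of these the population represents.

Settle how many variables are encoded separately from which fit best.

Pool sessions with identical trial types and similar relative values. Centre responses and candidates, scale them to unit length, and add mirrored responses if either sign is possible. Partition the responses by spherical k-means at several cluster counts, and also by nearest signed variable for each candidate subset. Score agreement with adjusted mutual information:

AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]).

Here U and V are the partitions, MI is mutual information, E[MI] its chance expectation and H entropy.

Reading the count off the maximum can miss about half the variables. Correlated values and drifting preferences probably merge clusters, while the chance correction penalises additions. Evidence for that proportion is thin, so test recovery on simulated data resembling yours.

Report the best subset at every size. Obtain the count by regression, adding variables while each explains at least another 5% of responses. Before claiming cell classes, confirm that clustering exceeds that in category-free simulations.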